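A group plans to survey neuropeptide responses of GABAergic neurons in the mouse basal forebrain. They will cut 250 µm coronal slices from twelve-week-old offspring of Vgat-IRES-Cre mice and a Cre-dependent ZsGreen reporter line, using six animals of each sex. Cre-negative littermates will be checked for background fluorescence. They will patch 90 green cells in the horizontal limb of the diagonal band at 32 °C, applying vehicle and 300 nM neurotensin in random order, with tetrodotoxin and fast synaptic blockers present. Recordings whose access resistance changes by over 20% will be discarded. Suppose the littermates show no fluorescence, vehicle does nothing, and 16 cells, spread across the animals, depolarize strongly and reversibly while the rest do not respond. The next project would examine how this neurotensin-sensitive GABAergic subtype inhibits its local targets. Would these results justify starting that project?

The responses themselves look real to me. Vehicle does nothing, the order is randomized, and the depolarizations reverse in recordings with stable access, so drift is a poor explanation. Tetrodotoxin and synaptic blockers make a direct action likely, and the spread across animals rules out one odd preparation.

I am less sure what those 16 cells are. The dark littermates show that green fluorescence requires Cre, but the reporter switches on permanently in any cell that has ever expressed enough of it. A neuron that expressed Vgat weakly, or only during development, can glow as brightly at twelve weeks as one that relies on GABA. That matters in the horizontal limb, where GABAergic neurons mingle with cholinergic ones. Many basal forebrain cholinergic neurons express Vgat, and some release GABA alongside acetylcholine, so I would expect this cross to label at least some of them, though labs have reported mixed results on this.

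Cholinergic neurons here also carry neurotensin receptors and are strongly excited by the peptide. If roughly a fifth of the patched cells were cholinergic, I would expect just this result, with about 18% responding strongly and the rest silent. They need not even be that common among green cells, since their large bodies make inviting targets for a pipette. Every control would still pass, and the pattern would repeat in every animal.

The next project could then be studying a familiar cholinergic response under the name of a new GABAergic subtype. Those cells might release some GABA, but their acetylcholine could excite the very neighbors the group expects them to inhibit. I think this identity is more likely than not, although nothing measured so far settles it.

I would not start the inhibition project on these results. I would first record another set with biocytin in the pipette and stain both responders and nonresponders for choline acetyltransferase. If the responders are mostly positive, the project needs a different premise. If they are negative while nearby cholinergic cells stain clearly, it has earned its start.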